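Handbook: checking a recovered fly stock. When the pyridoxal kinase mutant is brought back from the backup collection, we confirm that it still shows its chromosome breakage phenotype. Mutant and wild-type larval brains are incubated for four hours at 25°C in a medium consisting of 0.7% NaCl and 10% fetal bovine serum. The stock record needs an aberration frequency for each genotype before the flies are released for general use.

Use the ordinary colchicine arrest. These mutants resist colchicine when their brains are incubated with 1% glucose, and tyrosine is then added to help the spindles disassemble. The stock check uses only saline and serum. Without added sugar, both genotypes lose their spindles, so tyrosine is unnecessary.

1. Place at least eight brains of each genotype in 2 mL of medium, using separate dishes. Several brains are needed because larvae vary.
2. Add colchicine to 10 µM at 2.5 hours. This leaves 90 minutes for metaphases to accumulate.
3. Give the hypotonic treatment at four hours, then fix. Swelling separates the chromosomes so that breaks can be seen.
4. Score about 800 metaphases per genotype, because aberrations are uncommon, especially in wild type.
5. Calculate 100 × aberrations / metaphases for each brain, so that the record shows the spread between animals.
6. Compare the genotypes to confirm the phenotype. Expect several aberrations per 100 cells in the mutant and fewer than one in wild type.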